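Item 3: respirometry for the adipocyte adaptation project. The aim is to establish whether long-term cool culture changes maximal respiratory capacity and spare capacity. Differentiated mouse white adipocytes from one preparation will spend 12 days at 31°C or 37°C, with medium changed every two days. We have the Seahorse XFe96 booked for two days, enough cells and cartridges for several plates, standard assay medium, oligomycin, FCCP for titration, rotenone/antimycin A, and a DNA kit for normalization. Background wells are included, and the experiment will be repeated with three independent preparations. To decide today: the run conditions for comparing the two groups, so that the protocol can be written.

The oxygen that supplies the final number starts dissolved in the assay medium, diffuses to the cell layer and is reduced by the respiratory chain. Its rate of consumption depends both on the machinery built during twelve days of culture and on the temperature during measurement. With a typical Q10 near two, six degrees alone changes an enzymatic rate about 1.5-fold. If each group were assayed at its own culture temperature, that immediate effect could conceal a real adaptation or imitate a loss of capacity. Spare capacity would not escape, because basal and maximal rates need not scale equally.

A common assay temperature removes this confounding. However, running everything at 37°C measures the cool-grown cells just after warming, while running everything at 31°C imposes the opposite shift on the controls. Mitochondrial abundance should change little within an hour or two, but substrate supply and ATP demand respond quickly, so the difference between groups may depend on the temperature chosen. There are enough plates and instrument time to use both.

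Oxygen also leaves by nonmitochondrial routes, which the rotenone/antimycin A subtraction removes. Temperature-dependent sensor drift is addressed by calibration at the run temperature and by the background wells. Differences in cell number are covered by DNA normalization, and plate variation is averaged over the independent preparations. The remaining risk is that FCCP partitions into lipid droplets, whose size may differ between groups, so a single dose could miss one group's maximum.

The protocol should therefore assay both culture groups at both 31°C and 37°C, using one instrument temperature per day, with seeding staggered to keep exposure at twelve days. Alternate group order and temperature order across preparations, and give every plate the same equilibration time at its run temperature. Titrate FCCP within each of the four combinations and use the dose giving the highest sustained rate. Compare maximal and spare capacity between culture groups at the same assay temperature, with preparation as the replicate. A difference at both temperatures supports a general change in capacity, whereas a difference at only one suggests a temperature-dependent adaptation.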